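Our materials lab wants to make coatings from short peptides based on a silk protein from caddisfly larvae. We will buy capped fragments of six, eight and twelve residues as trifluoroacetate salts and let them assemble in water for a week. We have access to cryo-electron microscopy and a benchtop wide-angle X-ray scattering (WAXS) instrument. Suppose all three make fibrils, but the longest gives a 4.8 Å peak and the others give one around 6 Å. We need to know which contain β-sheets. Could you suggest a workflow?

The 4.8 Å peak would be good evidence of β-structure in your longest peptide, but its absence would leave the other two unassigned. End-capped semenogelin I fragments of about 7–9 residues, near 2 mM and pH 8, can form β-sheet fibrils with a 6 Å peak and no apparent strand reflection on a laboratory instrument. Your peptides belong to another family, so treat that as a reason to check. If shortened versions of a sheet former still make fibrils, sheets remain the best bet.

First, exchange the trifluoroacetate for chloride, because it would obscure the amide I infrared band that you need to read.

Second, assemble each peptide in D₂O for the planned week, then split that preparation for infrared and WAXS on the same day. Take particular care over this step. Comparing a fresh chloride sample in D₂O with an old trifluoroacetate sample in H₂O could mean comparing different structures.

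Third, image some of the same material to confirm fibrils. Routine micrographs will not tell you their secondary structure.

Fourth, collect the infrared spectra with aggregates in the beam, and subtract the solvent. A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, and accompanying signals at 1640–1660 cm⁻¹ do not cancel it. Look at 1630–1635 cm⁻¹ too, where less extended sheets can absorb.

Fifth, run WAXS, making sure the fibrils have not settled below the beam, and convert the peaks with d = 2π/q. If a previously missing 4.8 Å peak appears, suspect that preparation or weak signal explains the earlier pattern.

Finally, let infrared settle each assignment. The 6 Å peak might reflect sheet stacking, but it could come from another spacing or crystalline form, so keep that interpretation tentative. Report each short peptide that has fibrils and the sheet band, yet still lacks the strand peak, as forming β-sheet fibrils with no detectable 4.8 Å reflection.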